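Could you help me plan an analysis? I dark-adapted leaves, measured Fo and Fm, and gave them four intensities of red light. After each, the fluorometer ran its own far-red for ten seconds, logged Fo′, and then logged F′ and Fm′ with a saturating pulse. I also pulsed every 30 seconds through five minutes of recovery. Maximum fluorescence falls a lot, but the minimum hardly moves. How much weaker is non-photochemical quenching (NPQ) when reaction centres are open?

Taken at face value, your readings could make open-centre quenching look much too weak. An onboard far-red source can increase the measuring-light intensity, cancelling much of the small drop from Fo to Fo′.

Start by putting an inert fluorescent standard in the clip at your original settings. Toggle the far-red and take g = signal on / signal off. A leaf won't do, since its centres respond to far-red. Look for additive offsets with a non-fluorescent blank. If g differs from one, divide everything recorded under far-red by it.

Next, remove a constant photosystem I signal from every reading, trying values around 30% of Fo. Compute NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

Finally, plot Fm/F′ − 1 against NPQclosed for each leaf, keeping only points with centres almost fully and equally reopened and the red light off. Each pair is nearly simultaneous, so relaxation cannot explain weaker open quenching. Trust your NPQopen/NPQclosed ratio if the slope agrees with it and the intercept lies near Fm/Fo − 1.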